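My first guess would be that detergent strips DNA from glutaraldehyde-fixed p53, since that fixative barely reacts with duplex DNA. It would be wrong. Short labelled duplexes travel with the protein on cold SDS gels, whether bonded or merely trapped nobody knows.

I would also write off RNA in spiders shelved for years in strong ethanol. Yet they can supply thousands of gene sequences, probably because dehydration protects fragments long enough to assemble. Both guesses confuse harsh treatment with complete erasure.

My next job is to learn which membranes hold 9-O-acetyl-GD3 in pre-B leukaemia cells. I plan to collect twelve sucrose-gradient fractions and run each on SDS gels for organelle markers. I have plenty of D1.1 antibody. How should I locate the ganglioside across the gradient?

I'm tempted to assume that nothing D1.1 recognises would remain on those blots, and simply dot whole fractions onto a membrane. But a sugar could stay with protein, as the DNA does, and partial survival could suffice, as with the RNA. Dots might then place ganglioside in fractions containing only reactive protein.

Protein-bound 9-O-acetyl sialic acid can indeed survive electrophoresis and transfer. D1.1 detects many proteins in such cells, probably through similar glycans, including bands near 75 kDa and 100 kDa, the larger attributed to sialylated nucleolin. Neither cell staining nor dots can specify the lipid. I'll probe duplicate blots with D1.1 and anti-nucleolin, and locate the ganglioside by thin-layer immuno-overlay of each fraction's lipids, extracted without alkali.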